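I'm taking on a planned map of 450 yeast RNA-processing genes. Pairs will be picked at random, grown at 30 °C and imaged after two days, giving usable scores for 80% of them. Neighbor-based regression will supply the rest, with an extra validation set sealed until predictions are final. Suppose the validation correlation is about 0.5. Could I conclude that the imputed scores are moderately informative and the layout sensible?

Leakage is the obvious objection, but sealed scores can't influence either neighbors or features.

Randomly placed gaps also reduce the common ground on which any two profiles are compared. When half or more of the entries are absent, this probably muddles neighbor choice, and a random panel crossed against all genes can do better. Experience varies between labs, so that needs checking in any screen so sparse.

Mine, however, will be 80% complete. Two genes will share about 450 × 0.8² = 288 partners, and I'm well above the 60% from which scattering is the recommended design.

So yes, that correlation would support both conclusions, though it wouldn't establish any single predicted interaction. I'll keep the random layout, check the sealed set as planned, and release the map with imputed values marked.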